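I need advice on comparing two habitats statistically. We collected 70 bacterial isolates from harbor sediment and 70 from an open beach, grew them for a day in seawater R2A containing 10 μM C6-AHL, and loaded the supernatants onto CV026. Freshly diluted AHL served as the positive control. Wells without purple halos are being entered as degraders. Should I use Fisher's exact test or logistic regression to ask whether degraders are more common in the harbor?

Either analysis depends on labels that you cannot yet trust. A day in seawater R2A can erase the CV026 response with no cells present, pushing both habitats toward 100% and hiding any difference. Fresh AHL cannot reveal this.

Incubate sterile medium with AHL for the full day. Unless it gives a strong halo, regenerate your scores as follows.

Regrow the isolates in R2A without AHL. Harvest and wash the cells from 0.5 mL, then suspend them in an equal volume of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. Shake overnight at 30°C beside cell-free buffer with and without signal. Check that the pH ends below 7.5 and assay the supernatants as before. Accept only batches whose incubated AHL control turns clearly purple, and verify hits using killed cells and mass spectrometry.

Then apply Fisher's exact test to the table of habitat against outcome, if the isolates are independent. If several share a sediment core, use logistic regression that accounts for that grouping. Report activity detected in PBS, because salt-dependent strains and secreted enzymes can be missed.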